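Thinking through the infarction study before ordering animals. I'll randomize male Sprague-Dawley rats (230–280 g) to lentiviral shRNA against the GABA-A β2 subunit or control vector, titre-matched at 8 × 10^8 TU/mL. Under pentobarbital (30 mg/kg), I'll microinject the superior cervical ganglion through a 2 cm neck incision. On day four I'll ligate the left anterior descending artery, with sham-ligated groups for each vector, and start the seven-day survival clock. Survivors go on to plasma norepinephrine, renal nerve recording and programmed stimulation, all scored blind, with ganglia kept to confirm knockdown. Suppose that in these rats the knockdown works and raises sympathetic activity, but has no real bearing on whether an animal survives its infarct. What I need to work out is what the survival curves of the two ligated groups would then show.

The curves will reflect deaths from ligation plus any caused by the earlier procedure, so the first concern is whether the neck surgery and injection add mortality of their own. Dissection near the carotid and vagus can cause bleeding or airway trouble, and pentobarbital depresses breathing. Such deaths, however, occur mostly within hours or a day, whereas the clock starts at ligation on day four. Both groups also receive the same anaesthetic, incision and viral titre. Any lingering surgical burden would lower both curves together, and it is probably small beside the mortality of coronary ligation.

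To separate the curves, the harm would have to be specific to the knockdown vector, through shRNA toxicity for example, and kill an appreciable share of those rats during the following week. That is unlikely after a small local injection of a nonreplicating vector into a ganglion that rats can live without. The sham-ligated groups would also expose such deaths. Selective loss before ligation is unlikely for the same reasons, and recording those losses by vector would reveal it.

Greater sympathetic activity could ordinarily promote fatal arrhythmias, but the supposition excludes an effect on infarct survival. Programmed stimulation and nerve recording come after the observation period, so they cannot add deaths to the curves.

The two ligated groups should therefore show overlapping survival curves, differing only by chance, with a hazard ratio near one. Both should fall most steeply in the first 24 to 48 hours, mainly from arrhythmia and acute pump failure, and then flatten, with roughly 50 to 75% alive at day seven depending on the operator and ligature position. Both sham groups should stay near 100%. Knockdown survivors can still show higher norepinephrine and nerve activity, and the design would correctly indicate no survival effect.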